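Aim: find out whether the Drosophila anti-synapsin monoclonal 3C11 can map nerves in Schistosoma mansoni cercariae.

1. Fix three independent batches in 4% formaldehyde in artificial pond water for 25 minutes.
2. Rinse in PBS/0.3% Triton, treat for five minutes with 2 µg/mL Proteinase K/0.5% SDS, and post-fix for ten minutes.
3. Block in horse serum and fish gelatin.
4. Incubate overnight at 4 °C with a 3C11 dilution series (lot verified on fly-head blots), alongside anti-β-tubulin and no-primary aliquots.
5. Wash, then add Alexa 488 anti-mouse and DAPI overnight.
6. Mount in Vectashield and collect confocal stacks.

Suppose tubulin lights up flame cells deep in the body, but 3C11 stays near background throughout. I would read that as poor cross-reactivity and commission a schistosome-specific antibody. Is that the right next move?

Before paying for a new antibody, consider what each control would tell you about a blank 3C11 channel. Deep flame cell staining shows that antibodies can cross the glycocalyx and tegument and, assuming the tubulin antibody is also a mouse IgG, that the secondary and imaging work. General failure of penetration or detection is therefore unlikely. The fly-head blot argues against a dead lot, and the dilution series makes a poorly chosen concentration less likely. Cercariae also have a developed nervous system, so a lack of synapsin is improbable.

None of this shows that the synapsin epitope survives step 2. Proteinase K cuts broadly, and SDS makes proteins more susceptible to it. A monoclonal such as 3C11 depends on one short epitope, and synapsin is an exposed protein on the vesicle surface with long disordered regions. After only 25 minutes of fixation, even a brief digestion could cut that epitope or release the fragment carrying it, and post-fixation cannot bring it back. Tubulin in flame cells is abundant and packed into stable ciliary bundles, so it could remain bright through treatment that removes synapsin. Because every aliquot is digested, epitope loss and poor cross-reactivity would look identical.

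Masking by formaldehyde is a smaller concern, since your fixation is short and 3C11 is routinely used on formaldehyde-fixed tissue. Sequence divergence remains possible, but the antibody recognises a conserved region and works in many invertebrates, including flatworms, so I would not make that the default explanation.

I would hold off commissioning, because I am fairly sure this protocol carries a real risk of a false negative. Make one change: split each fixed batch across a Proteinase K series, from your current treatment down to Triton alone without protease or SDS, keeping the tubulin and no-primary aliquots throughout. If nerves appear with gentler treatment, use 3C11. If undigested animals stay blank while deep tubulin still stains, a schistosome-specific antibody becomes a reasonable investment.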